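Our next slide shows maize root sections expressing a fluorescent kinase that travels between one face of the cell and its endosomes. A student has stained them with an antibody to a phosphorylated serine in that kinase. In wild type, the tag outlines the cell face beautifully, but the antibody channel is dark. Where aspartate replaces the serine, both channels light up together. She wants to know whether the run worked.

A phosphosite antibody sees only the modified fraction, which need not be where most of the protein is. If phosphorylation accompanies departure, wild-type membranes stay dark. Aspartate, which some antibodies recognize, survives every phosphatase and can stain right there. So her run may be fine.

She should confirm mimic recognition on a blot, then trap internalized kinase, using brefeldin A if its trafficking responds. Internal staining that follows the tag, and is absent from treated alanine and knockout roots, supports this explanation. She needs that check, since the precedent is just one antibody.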